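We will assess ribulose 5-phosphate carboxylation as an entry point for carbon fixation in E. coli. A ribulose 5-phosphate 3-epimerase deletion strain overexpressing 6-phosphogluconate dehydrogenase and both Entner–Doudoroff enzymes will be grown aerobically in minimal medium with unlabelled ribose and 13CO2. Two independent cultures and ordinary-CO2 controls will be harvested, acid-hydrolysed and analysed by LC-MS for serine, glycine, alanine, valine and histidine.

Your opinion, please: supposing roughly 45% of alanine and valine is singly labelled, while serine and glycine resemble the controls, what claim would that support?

I'll follow the carbon first. Carboxylation puts CO2 into C1 of 6-phosphogluconate, and Entner–Doudoroff cleavage yields carboxyl-labelled pyruvate plus unlabelled glyceraldehyde 3-phosphate. The latter supplies serine, glycine and a second, unlabelled pyruvate. I therefore expect roughly half of alanine to be singly labelled. Valine uses two pyruvates but loses one carboxyl, so it should match.

Could background do this? Natural 13C gives roughly 3% singly labelled alanine and 5% valine, far below 45%, and the controls measure it.

Native exchange deserves more thought. PEP carboxylase labels oxaloacetate, and scrambling through fumarate followed by malic enzyme could label pyruvate's carboxyl. Even complete scrambling retains only half that label, though, so nearly all pyruvate would have to take this detour, which is implausible during aerobic growth on sugar. Substantial return through PEP and gluconeogenesis would also label serine, while pyruvate formate-lyase is inactive in oxygen.

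I would take the result as strong evidence that ribulose 5-phosphate carboxylation followed by Entner–Doudoroff cleavage operates in vivo and supplies most of this strain's pyruvate, directly or through triose phosphate. That establishes a working entry point for CO2, though not a closed autotrophic cycle, since ribose still supplies the acceptor and the energy.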